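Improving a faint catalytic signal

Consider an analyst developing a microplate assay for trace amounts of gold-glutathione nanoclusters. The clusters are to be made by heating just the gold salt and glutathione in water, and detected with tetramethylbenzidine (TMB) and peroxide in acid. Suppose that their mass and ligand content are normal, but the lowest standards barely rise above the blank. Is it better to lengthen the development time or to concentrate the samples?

Absorbance in this assay comes from blue oxidised TMB, which accumulates at a rate set by both the amount of cluster and its activity. Waiting longer allows the blank to develop too, and concentrating adds work to every sample. Neither recovers the activity given up during synthesis.

Left unadjusted, the growth mixture has a pH near 2. Clusters formed at pH 10 are around 30 times as active, although they are similar in mass and ligand content. Why base has this effect remains uncertain.

To prepare 1 mL, combine 736 µL of water, 100 µL of 20 mM HAuCl₄ and 150 µL of 20 mM glutathione, followed by 14 µL of 1 M NaOH. Shake at 500 rpm and 70 °C for 24 hours. Wash three times into Dulbecco's phosphate-buffered saline (10 kDa filters, 5,000 × g, 15 minutes), and finish with a 0.22 µm filter.

The alkaline condition applies to growth only, since even a neutral assay lowers activity. Development at pH 3 with 1 M H₂O₂, read at 652 nm, is suitable. Before taking either option, the analyst should remake the clusters at pH 10 and repeat the standards in acid.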